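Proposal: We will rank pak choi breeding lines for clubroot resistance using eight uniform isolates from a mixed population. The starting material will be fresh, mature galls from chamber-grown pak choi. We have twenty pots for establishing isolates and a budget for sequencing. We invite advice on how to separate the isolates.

Review: The proposal needs uniform starting units that seldom fail. These demands needn't conflict, because propagules formed together in a tiny space may be abundant and still share one ancestry.

An infected root cell could be such a space. Overlooking it in favour of lone spores would probably leave you with three isolates or fewer. In canola, the spores from one intact, washed cell establish far more reliably and usually give a nearly pure isolate, probably because one genotype dominates the cell. Pak choi is untested, so begin with a pilot.

Release cells with 1% cellulase and 0.5% pectolyase for 90 minutes. Wash unbroken single cells free of loose spores, disrupt each separately, and inoculate three susceptible seedlings per cell. Sequence parent and progeny to at least 40× with the same filters. If the method transfers, mixed calls should fall to about 1% of SNPs or less. Admit only isolates meeting that limit to the resistance trial.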